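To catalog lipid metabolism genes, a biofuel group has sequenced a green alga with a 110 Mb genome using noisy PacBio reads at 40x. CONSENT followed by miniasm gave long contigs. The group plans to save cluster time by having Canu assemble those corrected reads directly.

**1. What could that saving cost?**

About a third of the assembly could vanish, taking genes with it, and NGA50 could fall more than tenfold despite miniasm's success.

**2. What should the group run?**

It should run all of Canu on raw reads. It should also compare its draft with a polished miniasm assembly of raw reads, since early correction can shorten miniasm contigs.

**3. Is the outcome certain for algae?**

No, the evidence is narrow. The group should compare length, contiguity and accuracy on its actual reads, because small or simulated tests can mislead.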